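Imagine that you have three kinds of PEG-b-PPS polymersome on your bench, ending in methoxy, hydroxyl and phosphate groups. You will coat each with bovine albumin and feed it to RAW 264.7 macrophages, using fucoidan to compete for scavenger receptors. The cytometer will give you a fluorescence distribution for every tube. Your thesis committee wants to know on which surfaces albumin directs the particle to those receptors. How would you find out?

Most of you would draw six bars, showing each coated particle with and without fucoidan. You need twelve, because each surface must also be tested bare.

Here is why. Without serum, high-dose fucoidan increases these cells' uptake of bare polymersomes with all three surfaces. It might cluster receptors, or it or a contaminant might stimulate endocytosis generally. We don't know, and surface SR-A1 does not detectably change. If coated particles share the boost, it could hide blockade. That masking is unproven, but it means a flat result cannot exclude a receptor.

So wash your cells and put them in serum-free medium, which keeps the bare particles free of serum proteins. Add 2.5 mg/mL fucoidan or vehicle for 30 minutes, then fluorescent particles for 2 hours, both at 37 °C. Run the cytometer and subtract the cell-only background from each median. Check viability and surface SR-A1 at that dose.

Using less fucoidan is no easy escape. At 0.25 or 0.025 mg/mL, you lose the inhibition of coated particles. When you titrate, carry bare particles through every dose.

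Now read each coated pair against its bare pair. For hydroxyl, expect bare uptake to go up and coated uptake to go down. That reversal supports a coating-dependent, fucoidan-sensitive route. For methoxy, expect albumin to remove the rise but give only a downward trend, which is weaker evidence. For phosphate, expect an upward trend even with albumin, leaving receptor involvement open. Should your bare uptake stay put, you have no sign of this problem. Should it fall, the coating cannot take sole credit for inhibition.

Tell your committee that a coating-dependent route is supported wherever you see the reversal, and exclude no surface on a flat bar. Keep the name SR-A1 out of your conclusion until you have a specific test, trying knockdown or a blocking antibody first.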